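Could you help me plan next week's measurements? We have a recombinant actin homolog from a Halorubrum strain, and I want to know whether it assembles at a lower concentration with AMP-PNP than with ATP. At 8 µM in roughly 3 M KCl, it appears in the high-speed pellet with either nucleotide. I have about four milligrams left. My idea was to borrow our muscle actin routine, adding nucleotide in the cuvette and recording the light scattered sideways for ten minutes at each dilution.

Before spending protein on dilutions, find out whether you need a crowding agent. A haloarchaeal actin that pellets can remain undetectable by scattering for hours, so your routine could make both nucleotides look inactive. PEG can reveal assembly, probably by gathering small filaments into bundles, although that explanation is untested.

1. Check the sequence for tryptophan. If it has none, quantify your stock by BCA assay instead of A280.
2. Obtain PEG-free reference values. Incubate dilutions with 2.5 mM magnesium nucleotide for three hours at 37 °C, then spin at about 436,000 × g for 30 minutes. The x-intercept of pelleted versus total protein estimates the critical concentration, Cc.
3. Exchange the remaining stock into nucleotide-free 2.9 M KCl, 5 mM MgCl₂, 10 mM HEPES at pH 7, 0.2 mM EGTA and 0.5 mM TCEP.
4. Run the decisive pilot at 8 µM, with and without 17.6% PEG 8000, starting with 3 mM MgATP. Include matched ADP and protein-free tubes. Adjust PEG until ATP gives a clear signal and ADP stays near background, or omit it if scattering is already strong. Look for KCl crystals and track the final salt concentration.
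5. Prepare a series for each nucleotide at the same PEG level, with several points below its pelleting Cc. Incubate for three hours at 37 °C, read at 90° and 315 nm, and reread a few later to confirm a plateau.
6. Subtract matching blanks and fit intensity against total protein C using I = b + m·max(0, C − Cc), with baseline b and slope m.

The two assays should roughly agree, but crowding can move Cc, so report both as apparent and check that they rank the nucleotides alike. These conditions derive from a single protein and may need tuning. Avoid conclusions about cellular turnover from PEG bundles, and skip negative staining, since the salt crystallizes.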